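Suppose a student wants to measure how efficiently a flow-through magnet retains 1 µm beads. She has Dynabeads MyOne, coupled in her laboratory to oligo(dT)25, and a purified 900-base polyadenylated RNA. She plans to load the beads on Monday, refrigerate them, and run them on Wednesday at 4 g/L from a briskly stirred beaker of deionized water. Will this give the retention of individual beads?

The telling detail is that the beads will be in water while loaded with RNA.

**1. What will actually reach the magnet?**

Clumps will. These beads form aggregates several micrometres wide within minutes in water, even under brisk stirring, and her high concentration speeds this up. Aggregates are easier to retain, so the magnet can look better than it is.

**2. Which liquid should she choose?**

She needs lysis/binding buffer at pH 7.5, with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS in each litre. Dispersed beads stay single when stirred in it, contrary to what charge screening suggests. Protection by adsorbed SDS is one untested explanation.

**3. Is changing the liquid enough on Wednesday?**

No. Refrigerated beads clump in buffer too, and a stirrer will not dependably undo that. Before every run, she should probe-sonicate 0.4 L at 52.3 kW/m³ for 1 minute. This could harm the RNA, but she is measuring only bead retention, so she should sonicate and run in stirred buffer.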